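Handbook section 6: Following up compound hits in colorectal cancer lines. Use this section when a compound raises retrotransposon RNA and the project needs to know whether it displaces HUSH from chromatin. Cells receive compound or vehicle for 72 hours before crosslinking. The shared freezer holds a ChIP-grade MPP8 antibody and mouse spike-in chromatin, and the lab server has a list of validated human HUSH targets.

The usual approach is to sequence MPP8 ChIP material and average over validated targets, but this can give the wrong sign. MPP8 also binds outside HUSH, particularly on TRIM28-bound LTRs, and these can be HUSH targets too.

1. Immunoprecipitate TASOR as well as MPP8 from both vehicle and treated cells, because TASOR identifies the complex. Use an endogenous tag where possible, as its antibodies are unreliable.
2. Separate vehicle peaks carrying both proteins from those carrying only MPP8. The latter reveal what the compound does to independent binding.
3. Map TRIM28 and divide peaks by its presence, by H3K9me3 and by repeat family. Otherwise, LTR gains can conceal LINE-1 losses.
4. Calculate log2(compound/vehicle) for each protein's normalized signal in each group. Score displacement wherever TASOR drops, even when MPP8 increases.
5. Run immunoblots, including LINE-1 ORF1, and co-immunoprecipitation. These help distinguish failed targeting from degradation or disassembly and show whether silencing is affected.

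This behavior is known from mouse stem cells, so use step 4 to check it in each cancer line.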